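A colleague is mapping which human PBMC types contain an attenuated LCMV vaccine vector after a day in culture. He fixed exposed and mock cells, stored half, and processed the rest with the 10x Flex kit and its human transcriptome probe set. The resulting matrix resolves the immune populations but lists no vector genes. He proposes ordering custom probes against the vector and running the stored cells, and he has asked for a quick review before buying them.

His plan is sound. Custom reagents are usually unnecessary when this question is asked of standard 10x 5′ libraries. In that chemistry, oligo-dT captures LCMV RNA even though it has no poly(A) tail, so adding vector genes to the reference reveals reads that were already there.

These libraries, however, were made with Flex. That assay sequences pairs of probes that have hybridized to chosen targets and been ligated. It does not copy cellular RNA from an oligo-dT primer, and the human panel has no probes for LCMV. Realignment therefore cannot recover the viral genes, and he should proceed as proposed.

1. He should design probe pairs for the vector's NP, GP, L, Z and transgene transcripts according to the manufacturer's guidance, checking that they do not match human RNA.
2. After confirming that the stored cells are within the recommended storage period, he should add the custom probes alongside the human panel during hybridization. Mock and exposed samples need the same mixture.
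3. He should enter the new targets in the probe set file and matching reference, then process all samples identically.
4. He should use the mocks to measure nonspecific probe signal. Empty droplets and lymphocytes from exposed samples will help him judge ambient background, and the positivity threshold should sit above both sources.
5. For each donor and cell type, he should divide the number of positive cells by the total, reporting depth-normalized NP signal among positives separately.

Signal would be expected mainly in monocytes and dendritic cells, although detection rates from 5′ libraries should not be assumed to carry over to new probes. A small first run, ideally compared with flow staining, will show whether the probes work before he commits the remaining cells. The final map will locate vector RNA without establishing productive infection.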